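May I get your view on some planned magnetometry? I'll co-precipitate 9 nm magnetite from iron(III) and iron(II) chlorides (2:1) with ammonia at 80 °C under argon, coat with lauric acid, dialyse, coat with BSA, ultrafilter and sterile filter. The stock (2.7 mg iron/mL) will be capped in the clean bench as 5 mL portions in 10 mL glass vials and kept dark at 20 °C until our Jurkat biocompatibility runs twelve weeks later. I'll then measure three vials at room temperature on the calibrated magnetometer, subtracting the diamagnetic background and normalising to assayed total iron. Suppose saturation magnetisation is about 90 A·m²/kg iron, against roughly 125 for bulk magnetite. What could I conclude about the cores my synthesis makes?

Magnetite's iron is one-third iron(II), and oxidising that gives maghemite, with roughly 110 A·m²/kg iron in bulk. In 9 nm cores this proceeds over days to months at room temperature, and lauric acid and BSA won't exclude oxygen.

Your synthesis is under argon, but the vials are capped in air, so is there enough to matter? Each holds 13.5 mg iron, including about 80 µmol iron(II), which needs 20 µmol O₂. Five millilitres of air supplies roughly 43 µmol, twice that requirement. After twelve weeks I'd expect substantial oxidation, and all three vials would share it.

Small cores also lose magnetisation through surface spin disorder. Your 90 could therefore come from cores that started near 90, or from ones that started at roughly 100 to 105 and then oxidised. It describes the aged stock used on your Jurkat cells, but you can't assign the whole shortfall to the synthesis.

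To judge the cores as made, measure magnetisation and iron(II) fraction immediately after preparation, then compare air-capped vials with refrigerated, argon-sealed ones at twelve weeks.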